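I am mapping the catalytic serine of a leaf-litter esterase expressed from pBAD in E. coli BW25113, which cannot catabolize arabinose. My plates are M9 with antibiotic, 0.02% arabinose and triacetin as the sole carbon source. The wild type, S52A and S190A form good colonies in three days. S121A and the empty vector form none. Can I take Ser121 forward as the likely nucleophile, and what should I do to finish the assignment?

Yes, take Ser121 forward. Induced complementation can hide a catalytic defect when cells need only a trace of product, as with biotin, because plenty of nearly dead enzyme can still supply a trace. Your cells must obtain all their carbon and energy by hydrolyzing triacetin. That demands high flux, which slight residual activity will not deliver, so induction is appropriate and the plates can be read in the ordinary way.

1. Sequence the S121A insert and promoter to exclude an unintended second mutation, and transform the plasmid into fresh cells.

2. Streak three independent transformants of each construct on your present medium, keeping the arabinose at 0.02%. Include the wild type and empty vector on every plate, and score them all at three days.

3. Streak the same transformants on M9 glycerol with antibiotic and the same arabinose concentration. Normal growth of S121A there shows that the cells are viable and that producing the protein does not itself stop growth.

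4. Compare soluble extracts from induced glycerol cultures on a gel or immunoblot. A protein that is missing or insoluble would fail on triacetin regardless of the role of Ser121.

5. Purify S121A and the wild type, using separate resin to prevent carryover. Compare their folding by circular dichroism or thermal shift.

6. Measure initial hydrolysis rates at several enzyme concentrations within the linear range, subtracting a no-enzyme blank. Loss of the nucleophile should lower activity by orders of magnitude.

7. Check in an alignment or structural model that Ser121 lies beside a plausible catalytic histidine and its acidic partner.

If S121A is soluble, folded and severely impaired, and the position fits, report Ser121 as the nucleophile supported by mutagenesis. Ser52 and Ser190 are not essential for catalysis, although colony growth cannot exclude modest effects on rate.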